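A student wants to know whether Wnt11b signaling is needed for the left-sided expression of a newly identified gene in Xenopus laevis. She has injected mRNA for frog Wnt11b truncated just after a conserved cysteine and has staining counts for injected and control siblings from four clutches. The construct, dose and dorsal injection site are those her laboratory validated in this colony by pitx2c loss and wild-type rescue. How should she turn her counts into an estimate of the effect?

The construct has already been validated in the animals and conditions she is using. To see why that settles the design, consider how the counts arise.

Injected RNA yields some amount of protein, that protein inhibits signaling to some degree, and the gene responds if it depends on the signal. In a simple model, let b be the background probability of absent staining, q the probability of effective inhibition, and r the probability that inhibition silences an otherwise expressing embryo. The absent fraction after injection is then

p = b + (1 − b)qr.

A small difference between p and b could therefore reflect either a weak reagent or an unresponsive gene. This ambiguity matters when an endpoint is copied to another ortholog, where the same cut can give different protein levels and potency. One would then compare nearby truncations by abundance and direction of phenotype. Here nothing has been transferred, and q is already known to be substantial. She needs no truncation screen and can analyze the experiment as usual.

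1. Tabulate left, right, bilateral and absent staining for each group in each clutch.

2. Estimate p and b within each clutch by dividing the absent count by the number scored.

3. Calculate d = p − b. Pairing siblings accounts for differences in background between clutches.

4. Average the four differences. With s as their standard deviation, an approximate 95% confidence interval is the mean ± 3.18 × s/√4, using three degrees of freedom.

5. Report the other staining classes, survival and routine injection checks alongside the estimate.

Since d = (1 − b)qr, a clearly positive value supports dependence on Wnt11b signaling, though the dependence may be indirect. A narrow interval around zero argues against a strong requirement for expression under these conditions.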